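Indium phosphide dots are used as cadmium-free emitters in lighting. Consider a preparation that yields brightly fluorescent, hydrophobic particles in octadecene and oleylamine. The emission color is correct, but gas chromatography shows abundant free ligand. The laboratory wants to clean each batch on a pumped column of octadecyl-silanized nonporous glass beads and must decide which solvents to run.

Load the crude with methanol. The oil stays a separate phase and coats the beads, holding the dots there. Loading with ethanol, the familiar antisolvent, gives agglomerates that do not stick unaided. After capture, wash with about two elution volumes of methanol, one volume being enough to clear 99.5% of a dye pulse. Only then apply half a volume of ethanol, the stronger extractant, and elute with hexane. Indium phosphide is untested, so first shake crude, beads and methanol together and confirm that the beads glow under ultraviolet light.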